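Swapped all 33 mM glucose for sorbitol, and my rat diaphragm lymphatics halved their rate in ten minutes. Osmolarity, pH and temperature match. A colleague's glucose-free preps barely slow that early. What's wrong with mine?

Probably nothing is wrong with your vessels. My first suspect is the sorbitol, which slows rat diaphragm lymphatics even at matched osmolarity, and at 33 mM can halve the rate in ten minutes. The reason is uncertain, though metabolism through the polyol pathway is plausible. Use mannitol instead, which has little effect that early.

A halving in ten minutes is quick for fuel depletion if your colleague's vessels tolerate it. Ask what replaces their glucose, what concentration they start from, and whether their buffer contains pyruvate or another fuel. Vessels superfused quickly from 33 mM face a different change from ones left in a still bath, where residual glucose lingers.

To confirm, compare 33 mM sorbitol with 33 mM mannitol. Both remove the glucose, so if the rate largely holds in mannitol, sorbitol is responsible. Run a sham switch between two reservoirs of normal buffer first, to exclude a change in flow or oxygenation, and finish by restoring glucose to check recovery.

If both slow, try your colleague's solution on your rig, and keep 5 mM glucose with 28 mM mannitol to test for lack of fuel.

For a clean withdrawal experiment, equilibrate in glucose-only buffer, record 5 minutes in 5 mM glucose plus 28 mM mannitol, then replace just that last 5 mM. Keep total time in mannitol to about 20 minutes, since rates can become unreliable after that, and check that controls left in the 5 mM mix hold their rate. If you only need an osmotic control, use 16.5 mM glucose plus 16.5 mM mannitol within the same time limit.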